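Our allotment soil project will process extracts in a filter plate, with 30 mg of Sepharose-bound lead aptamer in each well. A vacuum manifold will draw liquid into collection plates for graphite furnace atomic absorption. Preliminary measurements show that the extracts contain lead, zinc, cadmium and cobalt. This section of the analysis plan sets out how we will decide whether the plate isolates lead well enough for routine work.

Acceptance will require both rejection of other metals and low lead retention in wells carrying poly-T. High lead recovery is insufficient, because DNA in dilute buffer or dilute sodium chloride captures divalent ions with little regard to sequence. Even a clean separation in potassium-containing saline can conceal lead binding to control DNA.

The decisive choice is therefore the medium, which will be 5 mM MgCl₂ at pH 6.0 with nothing added. At 4 °C, each well will receive 5 mL for conditioning, 1 mL containing 30 ng of each metal, and a full 5 mL wash delivered in portions. Elution will use three 250 µL additions of 1 mM EDTA, pH 6.0, each standing for seven minutes at room temperature with the vacuum off.

For every metal and fraction, we will calculate recovery as 100 × concentration × volume / mass applied. Eluate targets are approximately 80% for lead from aptamer wells, 10% from poly-T wells, and below 15% for competitors. These targets come from cartridge use, so we will verify them in the plate with standards and then spiked extracts. High control retention will prompt a longer wash or a review of the medium.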